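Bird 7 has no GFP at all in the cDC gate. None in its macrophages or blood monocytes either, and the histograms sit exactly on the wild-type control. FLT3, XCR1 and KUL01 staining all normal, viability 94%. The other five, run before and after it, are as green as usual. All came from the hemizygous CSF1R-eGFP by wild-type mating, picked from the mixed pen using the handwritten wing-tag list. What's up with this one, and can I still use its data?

Bird 7 is almost certainly a wild-type sibling, picked through a misread or miscopied wing tag. Half the offspring of that mating will be wild type, and healthy, normally staining cells without GFP in any lineage fit that far better than silencing or an instrument fault.

Check its tag against the original genotyping record and run an eGFP PCR on leftover cells or tissue, with a known positive and an endogenous control gene. If it's unexpectedly positive, suspect a sample swap first.

Exclude it from anything relying on GFP. Its antibody-defined populations are usable if you gate every bird that way and report its genotype, and once confirmed it makes a good negative control. Total splenic cDCs are best counted as FLT3-high XCR1-positive cells without a GFP gate anyway, since a minority are GFP-negative or low even in transgenic birds. Next time, check a drop of blood for GFP before choosing birds.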